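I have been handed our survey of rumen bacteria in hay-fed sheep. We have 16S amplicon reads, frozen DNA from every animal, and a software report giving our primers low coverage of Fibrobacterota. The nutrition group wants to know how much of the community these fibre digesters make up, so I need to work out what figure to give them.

Ordinarily I would call their read share a minimum, but that assumes a direction that coverage cannot supply. Even mismatched templates gain share if they amplify better than the community average. I need Fibrobacterota and total-bacteria qPCR on those same extracts. Group copies over total copies gives a reference share, and I will divide read share by that. Beyond replicate scatter, values above one suggest inflation and values below one suggest loss. I will also compare weighted primer scores with plain mismatch counts, which may follow reads better, though evidence is slim.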